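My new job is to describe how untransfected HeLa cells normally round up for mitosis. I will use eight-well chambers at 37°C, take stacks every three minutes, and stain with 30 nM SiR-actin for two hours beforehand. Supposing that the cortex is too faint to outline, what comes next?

Whatever I add will sit on the structure doing the rounding, and a marker that alters living cells makes its own effects look typical. One genetic line used to label fly neurons apparently shortens their branches, possibly through toxicity, however bright the pictures. By pushing my stain harder, I could likewise describe a blebbing cortex as ordinary mitosis.

Raising SiR-actin to 100 nM can give HeLa cells blebs and aggregates in six hours, probably by stabilising filaments, and adding verapamil can bring blebs within one. I will switch to the weaker-binding SiR-XActin, which labels evenly without those defects: 1 µM, two hours ahead, no verapamil and no washing. I will check it against solvent-only cells in transmitted light, accepting brief polar blebs in anaphase but not blebbing throughout rounding.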